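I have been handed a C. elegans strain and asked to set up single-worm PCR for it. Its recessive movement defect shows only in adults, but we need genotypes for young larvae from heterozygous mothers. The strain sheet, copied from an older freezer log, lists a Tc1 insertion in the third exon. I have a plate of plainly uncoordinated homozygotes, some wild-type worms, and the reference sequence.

What do I actually know? The worms have the phenotype, but the insertion's position comes only from paperwork. I remember that fly ebony e^1 stocks can be properly dark and still give a wild-type-sized band across their annotated insertion. The practical answer there is e^11, with a deletion of about 500 bp and no detectable protein, although its mRNA is elevated. Labs have had mixed results, and my strain may be fine, so I need to look.

I will amplify across the listed site in uncoordinated adults and wild types before making any crosses. If the mutant product is larger, I will sequence it to confirm the insertion and then build a three-primer assay.

If the mutants give just the normal band, I will drop that design. It would label all the larvae wild type, and a Tc1 primer could not remove that band from homozygotes. I would request a confirmed deletion allele, flank its breakpoints, and make sure single heterozygous larvae show both products. I would also recheck the movement defect, since alleles can behave differently.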